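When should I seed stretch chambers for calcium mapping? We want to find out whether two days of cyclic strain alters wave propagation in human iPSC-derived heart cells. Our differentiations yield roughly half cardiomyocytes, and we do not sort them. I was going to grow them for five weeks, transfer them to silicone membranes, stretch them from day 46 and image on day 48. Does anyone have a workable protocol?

Move the transfer forward to day 15 and do the ageing on the silicone. Unsorted cultures taken apart after around day 20 tend to settle into poorly connected clumps, even when given your 11 days of rest. You could get slow or broken waves in every chamber, hiding or mimicking an effect of strain. Imaging on day 48 is fine.

1. Once beating is coordinated, pick one transfer day between 12 and 18 and use it for both stretched and static chambers. Leave some sibling wells undissociated.
2. Treat with TrypLE for about 5 minutes at 37°C. Plate onto Matrigel-coated membranes in RPMI/B27 containing 10 µM Y-27632.
3. Keep the cells there until the end. Conduction needs about a week to return, so never map sooner than 10 days after transfer.
4. Validate the preparation in the static chambers. At both 60 and 100 bpm, require one response per stimulus and continuous wavefronts. Some faults show only at the faster rate.
5. From the 100 bpm movie, take calcium traces from two equally sized regions at least 10 mm apart along the wave's route. Align the first peaks and correlate the traces. Treat 0.8 or above as a provisional sign of uniformity, calibrating against controls because noise also reduces correlation.
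6. Check velocity and maximum capture rate against the undissociated siblings at the same age.
7. Plot amplitude pixel by pixel. You want connected, branching paths, whereas separate islands suggest trouble. Good sarcomere or connexin 43 staining does not prove that the sheet conducts evenly.

This timing comes from one laboratory's Wnt-modulation cultures, so confirm it with your line and membranes. Transfer cells on days 14, 18 and 24, then map them all at one age. If you later switch to purified or commercial myocytes, those often tolerate later plating.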